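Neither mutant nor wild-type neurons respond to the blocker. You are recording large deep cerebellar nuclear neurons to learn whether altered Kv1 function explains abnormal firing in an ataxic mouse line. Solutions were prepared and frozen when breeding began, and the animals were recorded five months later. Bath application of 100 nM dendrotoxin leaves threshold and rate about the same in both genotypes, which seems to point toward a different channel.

Suspect the reagent first. Wild-type cells of this kind should respond, with threshold falling roughly 1.5 to 4 mV and spontaneous rate rising roughly 15 to 20 percent. Dendrotoxin can lose activity within weeks, even in frozen single-use portions, and that would erase any difference between the genotypes' responses.

1. Dissolve a new vial, record the date, and confirm its effect on wild-type cells through your usual perfusion lines, with fast synaptic transmission blocked.
2. Measure rate at zero current. Before measuring threshold, apply steady current until the voltage between spikes matches baseline. Otherwise, sodium channel inactivation may offset the change.
3. Align at least 50 spikes per condition by their peaks, average them, and take threshold where dV/dt reaches 10 V/s.
4. Repeat the genotype comparison within about four weeks, interleaving wild-type checks. Those checks matter more than the deadline, which comes from limited experience.

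Label the original series inconclusive and give its stock age. Old tubes that still work would support it, but their failure today cannot date the loss.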